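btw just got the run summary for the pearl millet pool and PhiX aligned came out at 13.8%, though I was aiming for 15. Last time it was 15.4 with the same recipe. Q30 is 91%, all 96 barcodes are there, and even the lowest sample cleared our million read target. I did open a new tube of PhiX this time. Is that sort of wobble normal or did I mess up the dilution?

That's normal wobble, and nothing here suggests you messed up the dilution. Getting 13.8% against a target of 15 is only 8% low in relative terms, well within what small-volume pipetting and library quantification produce. The new tube could account for it too, as could a pool that was slightly more concentrated than measured.

The PhiX is there to add base diversity and act as a run control, and with Q30 at 91%, all 96 barcodes present and every sample over target, it did its job. Keep the recipe and go ahead with the analysis. Note the tube change in the run log, so that if the next few runs also sit near 14% you'll know the likely reason.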